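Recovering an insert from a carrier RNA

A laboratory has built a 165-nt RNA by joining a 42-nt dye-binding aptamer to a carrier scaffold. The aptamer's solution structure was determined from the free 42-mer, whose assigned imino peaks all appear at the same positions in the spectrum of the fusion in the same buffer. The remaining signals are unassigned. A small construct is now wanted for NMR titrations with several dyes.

Make the original 42-mer with exactly its established ends. Boundaries need searching when a domain is cut from a larger RNA on the strength of a model, because leftover strands may mispair and a single terminal nucleotide may decide the fold. That calls for 10-nt truncations continued past failures, followed by single-nucleotide steps. Here, however, this exact fragment is known to fold alone, and its peaks match those in the fusion. Record one imino spectrum to check the new batch, then begin the titrations.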